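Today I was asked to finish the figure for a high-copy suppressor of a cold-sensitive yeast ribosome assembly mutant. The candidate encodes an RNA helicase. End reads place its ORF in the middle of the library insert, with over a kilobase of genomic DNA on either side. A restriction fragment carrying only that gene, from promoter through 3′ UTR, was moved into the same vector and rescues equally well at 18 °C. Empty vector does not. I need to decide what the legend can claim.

Are these plasmids making ordinary helicase? I would doubt it if the library fragment stopped within the coding region, because translation could then run into the backbone and change the protein's end. A tagged subclone could mimic that change and appear to confirm a dosage effect.

Here the ORF has more than a kilobase of its own flanking DNA on each side. Translation starts and stops at the native codons, far from either junction. The subclone is simply a smaller piece of that genomic DNA, so it adds no residues either. Its rescue also shows that the rest of the insert is dispensable. There is no fusion to investigate and no reason to build tail variants.

I'll make the figure in the usual way, with serial dilutions of independent transformants carrying empty vector, library plasmid or subclone. They will share a plate at 18 °C, with a duplicate at the permissive temperature to show equal spotting. The legend will say that increased dosage of the helicase gene suppresses the cold sensitivity.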